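A fluorescent activation reporter is meant to separate activated heart fibroblasts from resting ones. Early after a heart attack in mice, it misses most activated cells, probably because fluorescence develops late. They are collected with the resting cells, blurring the comparison.

Axon tracing has a comparable weakness. Small injections intended to mark developing cortical neurons that project to lower brain regions miss the earliest-born group. If every unmarked neuron is assigned to the other projection class, that whole group is misidentified.

Both errors come from treating partial coverage as complete.

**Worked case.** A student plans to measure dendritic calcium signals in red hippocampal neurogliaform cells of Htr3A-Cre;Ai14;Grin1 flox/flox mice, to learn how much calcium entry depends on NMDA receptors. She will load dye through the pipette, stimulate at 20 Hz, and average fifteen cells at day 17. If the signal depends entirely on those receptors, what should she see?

She might predict silence, but that assumes the deletion covers every red cell. Those it misses will sit among the knockouts, just as activated fibroblasts sit among resting ones. Their signals will keep the mean well above zero, suggesting a second calcium source that need not exist.

The proportions have to be known for the particular driver. With Htr3A-Cre, roughly a quarter of labelled cells lose all synaptic NMDA current, a quarter have reduced NMDA/AMPA ratios, and half stay above 1. With Nkx2.1-Cre and the same allele, loss is nearly complete. The cause is unknown, and whereas the heart reporter catches up, this distribution barely changes from days 6–11 to 16–21.

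She should expect only about four null cells. After imaging each cell, she should block GABA receptors, record AMPA current at −70 mV, and then isolate NMDA current at +50 mV. She should plot calcium against the ratio and compare null cells with escapers from the same slices.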